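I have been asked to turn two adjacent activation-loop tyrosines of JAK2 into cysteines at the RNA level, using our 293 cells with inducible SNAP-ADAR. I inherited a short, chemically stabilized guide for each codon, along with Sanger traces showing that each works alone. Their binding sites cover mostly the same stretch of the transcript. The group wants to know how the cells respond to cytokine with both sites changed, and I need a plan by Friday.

The usual move would be to deliver the guides on different days or order one guide covering both codons. That assumes a stable guide stays on its target and blocks the other. But resisting nucleases does not mean staying bound. These guides appear to edit and leave, and the edit remains when the next guide arrives.

So I will keep both. I will induce the editor 24 hours ahead, maintain induction, and put both guides in one transfection mix at their validated doses, about 2 pmol each per 96-well. Old JAK2 must turn over, so I will provisionally repeat the transfection at 48 hours and stimulate at about 72.

Direct evidence for this is thin, so I also need each guide paired with a distant, enzyme-recruiting guide at the same total dose. I will sequester leftover guides with complementary DNA before reverse transcription, then calculate G/(A+G) from the peak heights. If editing drops with any partner, I will titrate the dose. Only a drop specific to the overlapping pair would send me to staggering or redesign.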